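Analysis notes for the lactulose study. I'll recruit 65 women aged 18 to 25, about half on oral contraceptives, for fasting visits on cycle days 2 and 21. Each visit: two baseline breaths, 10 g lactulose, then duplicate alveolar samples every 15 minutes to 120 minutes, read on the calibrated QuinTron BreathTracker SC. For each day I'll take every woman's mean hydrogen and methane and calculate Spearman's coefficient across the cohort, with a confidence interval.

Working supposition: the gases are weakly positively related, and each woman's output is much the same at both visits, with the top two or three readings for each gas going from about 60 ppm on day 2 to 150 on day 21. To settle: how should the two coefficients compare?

Spearman's coefficient is calculated from ranks. On each day, the 65 women are ordered by mean hydrogen and separately by mean methane, and the coefficient measures how well those two orders agree. The distance between neighbouring values plays no part. The woman with the most hydrogen has rank 65 whether her value is 60 or 150 ppm.

The jump in the highest readings looks as though it could pull the day 21 coefficient away from the day 2 value. With Pearson's coefficient it could, since a few extreme points carry considerable weight, pushing it up if the same women are high for both gases and down if they are different women. For Spearman's coefficient to move substantially, women would have to change places substantially. Here the readings that rise are already at the top, and everyone else stays much the same. At most, a few women swap neighbouring ranks, which has very little effect in a cohort of this size. Even if the analyser compressed the highest values somewhat, they would still rank at the top.

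Ordinary variation between visits will shuffle some closely spaced values, especially among women with little methane, so the coefficients will not be identical. With 65 women and a weak association, each 95% confidence interval will extend roughly 0.24 either side of the estimate. A coefficient of 0.2, for example, would have an interval of about −0.05 to 0.42. One day could therefore just reach significance while the other just misses it, without any meaningful difference between them.

The two coefficients should be weakly positive and nearly the same, with largely overlapping intervals. I will report both as planned and describe the rise in the highest producers separately in ppm, since it changes the size of their readings while leaving the rank association essentially intact.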